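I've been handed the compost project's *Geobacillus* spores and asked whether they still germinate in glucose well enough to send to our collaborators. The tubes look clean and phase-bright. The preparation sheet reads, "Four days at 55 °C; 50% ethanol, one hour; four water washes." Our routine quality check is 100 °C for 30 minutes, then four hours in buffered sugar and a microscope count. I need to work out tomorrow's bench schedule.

That ethanol entry matters, because it means these spores have already had an activation treatment. Heat would suit a water-washed stock, but on top of ethanol it can wipe out almost the whole sugar response in this genus, washes notwithstanding. I could end up rejecting good tubes because of my own test. I'll skip the 100 °C step, incubate in 100 mM glucose at 55 °C and count dark and grey spores. The evidence is thin for other isolates, so I'll heat one spare aliquot alongside to see how ours behaves.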